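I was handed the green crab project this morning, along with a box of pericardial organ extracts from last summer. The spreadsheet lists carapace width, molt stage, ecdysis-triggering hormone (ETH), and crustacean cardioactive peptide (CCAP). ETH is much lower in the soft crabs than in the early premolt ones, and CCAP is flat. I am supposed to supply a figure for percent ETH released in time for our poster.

My first instinct is one minus soft over premolt, but what actually went into those tubes? ETH sits mainly on the anterior and posterior bars by the branchiocardiac veins. Around the molt, the organs are barely visible and tear readily. Missing those bars could look like a drop of around 95% with nothing secreted.

Does flat CCAP rescue me? It doesn't, because CCAP also fills the trunks, and I would need a marker confined to the same places as ETH.

I see no column for completeness. I can't reconstruct it from low ETH values without arguing in a circle, and 95% is no correction factor. So the poster gets amounts recovered, a sentence about stage-dependent tissue loss, and no percentage.

For new crabs, I'll score the bars before extraction, count rejections by stage, and compare intact organs from just before and after emergence. I'll also trim some organs within one stage to see whether that recreates the gap. Real depletion is still an open question, so for release I'll rely on closely timed hemolymph samples verified by HPLC.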